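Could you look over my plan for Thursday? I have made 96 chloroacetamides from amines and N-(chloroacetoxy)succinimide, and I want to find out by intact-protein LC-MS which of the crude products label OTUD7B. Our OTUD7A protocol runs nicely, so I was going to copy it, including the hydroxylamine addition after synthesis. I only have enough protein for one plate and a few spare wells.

Most people would reuse that protocol, but hydroxylamine can eliminate OTUD7B's signal even when OTUD7A copes. Spend your spare wells first. Under full assay conditions, compare absolute protein signal and adducts with DMSO, hydroxylamine, and amine-free reaction mixture with and without quenching. If hydroxylamine lowers the signal, screen unquenched, so long as that blank leaves most protein unmodified. Should the blank be heavily acylated, use less ester or purify. Keep reagent-only controls on the plate, drop compounds that label repeatedly, and verify each hit in purified form.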